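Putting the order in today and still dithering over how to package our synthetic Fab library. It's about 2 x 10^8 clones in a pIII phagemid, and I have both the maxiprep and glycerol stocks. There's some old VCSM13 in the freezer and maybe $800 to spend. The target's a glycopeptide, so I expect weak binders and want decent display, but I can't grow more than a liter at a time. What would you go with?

I'd order Hyperphage for the first round, then use VCSM13 for later rounds. Hyperphage lacks functional gene III, so particles carry multiple Fabs, and that avidity helps retain weak glycopeptide binders. Check the delivered price, and confirm that your phagemid encodes full-length pIII, because truncated fusions need helper pIII for infectivity. If yours is truncated, buy fresh VCSM13 and streptavidin beads instead, and pan on densely loaded biotinylated glycopeptide with gentle washes.

Start from the glycerol stocks, assuming they're an F-positive strain, since retransforming risks losing diversity. Inoculate at least 10^10 viable cells into 500 mL of 2xYT with your phagemid antibiotic and 2% glucose. At OD600 0.5, infect 50 mL at 10 to 20 phage per cell, which covers the library about a hundredfold and saves helper. After an hour at 37°C, pellet, resuspend in 500 mL without glucose but with both antibiotics, and grow overnight at 30°C. Yields will be lower than with VCSM13, but 10^11 particles still gives 500 copies per clone.

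Pilot the library beside a parent clone first. If it titers several logs lower, one unproven explanation is harmful variants reinfecting cells through F pili. In that case, try electroporating your maxiprep into F-negative cells, such as DH5alpha, already transformed with gene III-deleted helper DNA. Retaining about 95% of clones takes 6 x 10^8 transformants.

Titer the old VCSM13 now and regrow it from a plaque if it's low. Switch to it in round two or three to favor affinity, returning to Hyperphage if enrichment collapses. Put any leftover money toward the unglycosylated peptide for counterselection.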